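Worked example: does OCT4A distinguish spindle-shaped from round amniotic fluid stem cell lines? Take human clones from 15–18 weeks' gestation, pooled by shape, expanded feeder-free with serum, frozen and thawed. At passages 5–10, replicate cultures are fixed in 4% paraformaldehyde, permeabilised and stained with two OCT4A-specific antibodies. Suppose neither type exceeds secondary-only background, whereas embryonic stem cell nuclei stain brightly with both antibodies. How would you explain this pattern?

OCT4A immunostaining is standardised on pluripotent cells. It relies on a reasonably abundant nuclear protein whose epitope survives fixation and is accessible after permeabilisation. Amniotic fluid cells would make the same human protein, and as monolayers they present no unusual barrier to antibodies. Masking would have to defeat both antibodies in both cell types while sparing embryonic stem cells, which is unlikely. Abundance is the property that might not carry over, since trace protein could escape detection. However, OCT4A maintains pluripotency in a dose-dependent way, so such traces would neither indicate that state nor provide a useful staining marker.

Culture history also deserves thought, because expansion in serum, freezing and thawing could silence OCT4A or remove rare positive cells. To explain the result, that loss would have to be essentially complete in both pools. These are clone-derived fetal somatic cells, in which the gene is expected to have been silenced long before 15 weeks, so no such loss is needed. Rare cells in fresh fluid remain untested, but their existence would not change a comparison of the expanded lines.

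The likeliest explanation is that neither spindle-shaped nor round lines express appreciable OCT4A, so it does not distinguish them at passages 5–10. The bright embryonic nuclei show that the staining works, and the agreement of two specific antibodies supports a true negative. Less selective assays can appear positive by detecting OCT4B or pseudogene products. The difference in shape more probably reflects mesenchymal versus epithelial character or tissue of origin.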